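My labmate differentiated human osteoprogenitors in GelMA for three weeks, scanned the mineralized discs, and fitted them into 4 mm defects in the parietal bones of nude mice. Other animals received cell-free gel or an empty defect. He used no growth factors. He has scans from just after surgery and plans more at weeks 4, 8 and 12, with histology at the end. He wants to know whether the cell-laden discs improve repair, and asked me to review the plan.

The schedule is appropriate. Precultured gels call for an early endpoint when they sit under the skin without an osteoinductive factor, because their mineral can disappear there by about week 5. These discs are in skull defects, in contact with host bone and the tissues that supply cells and signals for repair. The subcutaneous window does not transfer to that site, and stopping at week 3 would cut short the healing he wants to measure. He should continue with the usual analysis.

1. Keep the scans at weeks 4, 8 and 12. Use the same voltage, voxel size and reconstruction settings as at baseline, and calibrate density against a hydroxyapatite phantom.

2. Register each scan to that animal's postoperative image. Define a cylinder matching the original 4 mm defect, with a consistent depth, so that the surrounding skull is not counted as repair.

3. Apply one threshold to all groups and dates, with the analyst blinded to treatment. Record mineralized volume and mean mineral density, and multiply them to obtain mineral content.

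4. Subtract each animal's postoperative value to report net change. The cell-laden discs started with mineral, so their raw totals would give them an unfair advantage.

5. Score bridging of the defect, and compare the groups at week 12 as the primary outcome. For the full time course, use a model that accounts for repeated measurements in each mouse. The cell-free group shows what the gel does alone, and the empty group shows spontaneous healing.

6. Section the explants to distinguish new bone from residual calcified gel and to examine union at the margins. Add human-specific staining if he wants to claim that donor cells persisted.

Whether the discs improve repair remains for the experiment to show, but he has no reason to shorten it or to add BMP-2.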